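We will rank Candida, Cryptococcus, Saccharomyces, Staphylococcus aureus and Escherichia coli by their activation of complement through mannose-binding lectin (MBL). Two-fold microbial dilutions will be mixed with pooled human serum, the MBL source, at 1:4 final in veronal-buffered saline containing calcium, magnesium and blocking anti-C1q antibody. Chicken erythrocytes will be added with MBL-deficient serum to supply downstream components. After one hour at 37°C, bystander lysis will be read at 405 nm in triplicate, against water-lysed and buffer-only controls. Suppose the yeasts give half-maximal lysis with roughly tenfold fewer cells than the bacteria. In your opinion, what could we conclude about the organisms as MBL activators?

Bystander lysis reports terminal complement activation, whichever pathway started it. It measures MBL activity only when the other routes are silent. Anti-C1q handles the classical pathway, but lectin assays commonly rely on high serum dilution to suppress the alternative pathway. That pathway fades at roughly a few percent serum and is fully functional at your 25%, with magnesium present and MBL-deficient serum adding further components.

This matters because yeast walls can be strong alternative pathway activators, as is the cryptococcal capsule, and bacteria vary widely in this respect. The contribution could account for much or all of the lysis and would differ between organisms, so it could reorder your ranking. Neither water-lysed nor buffer-only controls would expose it.

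Cell counts also compare activators fairly only when the cells are similar in size. A yeast 4–5 µm across has roughly ten to twenty-five times the surface of these bacteria, enough to explain your entire difference with equal activity per unit area.

You could conclude only that the yeasts cause more bystander lysis per cell under these conditions, and not that they are better MBL activators. I would expect substantial lysis to persist without MBL. Titrate each organism in MBL-deficient serum with and without purified MBL, at the same total serum concentration, or block MBL in your pool. Suppress the alternative pathway with anti-factor D or anti-factor B, or measure C4b deposition instead. Then rank the MBL-dependent increment per estimated surface area as well as per cell.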